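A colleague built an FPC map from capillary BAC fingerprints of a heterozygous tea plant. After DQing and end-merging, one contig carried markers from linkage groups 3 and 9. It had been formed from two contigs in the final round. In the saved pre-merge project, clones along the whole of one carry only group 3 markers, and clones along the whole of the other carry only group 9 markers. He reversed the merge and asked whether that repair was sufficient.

It is sufficient for this contig. Reversing merges fails when a false join formed in the initial build and survived DQing, often leaving about 20% or more Q clones. Here, independent markers place each original contig on one linkage group throughout, so the error entered with the merge. He should keep them apart, confirm that each covers one map interval and carry on. For other contigs, evidence on Q fraction is mixed, so he should compare marker checks in Q-rich and random contigs before relying on it.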